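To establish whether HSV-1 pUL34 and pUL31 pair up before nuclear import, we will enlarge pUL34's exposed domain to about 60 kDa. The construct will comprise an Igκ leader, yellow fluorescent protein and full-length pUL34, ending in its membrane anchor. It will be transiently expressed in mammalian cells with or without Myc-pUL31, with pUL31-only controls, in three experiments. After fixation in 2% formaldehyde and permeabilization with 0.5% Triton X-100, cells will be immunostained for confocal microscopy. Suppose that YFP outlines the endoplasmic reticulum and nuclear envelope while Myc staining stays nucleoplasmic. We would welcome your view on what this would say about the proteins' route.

I first ask which side of the membrane the YFP is on. Native pUL34 is tail-anchored, with its pUL31-binding domain facing the cytosol or nucleoplasm. An Igκ leader, however, sends what follows into the ER lumen during translation, until the anchor stops transfer. YFP and the binding domain would therefore be luminal, with a membrane between them and pUL31.

Would I notice? The ER lumen is continuous with the perinuclear space, so YFP would outline the ER and nuclear envelope in either orientation, and Triton would expose both sides to antibodies. Meanwhile, pUL31 would enter the nucleus using its own signal, just as it does alone. I would get this picture whether or not the proteins normally pair before import.

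Could the N-terminal tag itself spoil binding? That is possible, but a flexibly linked fluorescent protein is usually tolerated, and it hardly matters when the partners cannot meet.

I would conclude nothing about their route, because the construct is almost certainly inverted. I would remove the leader, confirm cytosolic exposure by anti-GFP staining after selective digitonin permeabilization, and check that the fusion binds pUL31 and is excluded from the inner nuclear membrane. Myc-pUL31 held at the ER would then show that they can pair before import.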